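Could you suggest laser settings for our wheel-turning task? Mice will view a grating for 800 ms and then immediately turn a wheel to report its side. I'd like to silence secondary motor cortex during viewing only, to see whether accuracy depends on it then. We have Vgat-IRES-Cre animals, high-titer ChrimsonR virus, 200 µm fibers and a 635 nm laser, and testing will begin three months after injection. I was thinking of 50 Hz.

Set the rate to 10 Hz. Use 2 ms pulses at 2 mW, measured at the patch cable tip, and end the train with the grating. In mice prepared like yours, that completely suppresses the neurons around the fiber.

Faster trains leave the cortex inhibited once the light is off. At 50 Hz, that inhibition could extend into the wheel turn, making a movement problem look like a need for cortex during viewing. You want the lowest rate that silences fully, so run your viewing trials at 10 Hz, interleaved with unlit ones.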